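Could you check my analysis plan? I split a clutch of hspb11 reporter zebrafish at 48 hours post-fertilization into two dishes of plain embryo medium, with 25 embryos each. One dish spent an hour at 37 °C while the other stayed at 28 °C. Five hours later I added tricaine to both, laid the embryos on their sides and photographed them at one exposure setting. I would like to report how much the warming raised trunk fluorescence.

The usual approach is to divide heated fluorescence by control fluorescence, and its weakness is that it gives a false negative if the embryos were anesthetized while warm. Mild heat appears to switch on this reporter by making muscle hyperactive, so tricaine during that single hour can erase the response. Your embryos, however, were heated in plain medium and first met tricaine at the microscope. Their muscles were free to work when it mattered, so the ordinary calculation is right.

1. Check that the images show a consistent side view and that the trunks contain no saturated pixels. Apply the same exclusion rules to both dishes.
2. Outline the same stretch of trunk in every embryo. You can include muscle and notochord together.
3. Record the mean intensity within each outline and subtract the nearby background, giving one value per embryo.
4. Calculate fold induction as the mean of the heated embryos divided by the mean of the 28 °C embryos. Your five-hour wait suits this reporter, and you should expect a ratio above one.
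5. Plot the individual values and give a confidence interval for the ratio, so that readers can compare the increase with the scatter among controls. Repeat with other clutches to see how well it holds.
6. State in your methods that the anesthetic was added only for photography, and keep that order in your repeats.

You do not need to redo the experiment or add anesthetized groups to answer your question. Those groups would test whether the response depends on activity, whereas you are asking how large it is. Report the ratio as induction after one hour at 37 °C. If you later want to say anything about muscle injury, examine birefringence under polarized light, because brief warming can brighten the reporter without causing visible damage.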